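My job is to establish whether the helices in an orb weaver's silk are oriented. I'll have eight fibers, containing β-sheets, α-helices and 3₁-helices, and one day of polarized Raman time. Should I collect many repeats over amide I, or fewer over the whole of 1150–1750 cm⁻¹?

The narrow window gives me one helical peak for two kinds of helix. Whenever contrary effects share a statistic, it can show nothing although both are large. Worm survival tests have this trouble when a diet's early advantage is offset by later deaths.

My contrary effects would be at 1658 cm⁻¹, where aligned α-helices favour parallel polarization and aligned 3₁-helices favour perpendicular. They could cancel, and I'd call an ordered fiber random. That's only been inferred in one silk, but repeats couldn't exclude it.

I'll take the wide window, fit both polarizations jointly, and examine 1266, 1241 and 1416 cm⁻¹ as well. Sheets contribute at 1241, so evidence of alignment must come from the other two. I'll write "consistent with random" only if every helical band is isotropic with tight error bars.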